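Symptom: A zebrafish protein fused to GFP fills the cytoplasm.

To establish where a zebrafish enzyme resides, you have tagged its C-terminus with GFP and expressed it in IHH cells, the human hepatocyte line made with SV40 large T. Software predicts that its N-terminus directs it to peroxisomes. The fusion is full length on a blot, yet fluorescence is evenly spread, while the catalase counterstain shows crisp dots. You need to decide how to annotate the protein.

Peroxisomal dots form when a receptor recognizes a protein's targeting signal and concentrates it in the organelle. Catalase uses the PTS1 route, whereas N-terminal PTS2 signals require PEX7. IHH cells lack PEX7, so even a valid PTS2 protein looks cytosolic. Withhold the annotation and proceed as follows.

1. Repeat the transfection in HepG2 cells or control skin fibroblasts, with a known PTS2-GFP in parallel wells.
2. Score overlap with catalase. Overlapping puncta support peroxisomal targeting, while a diffuse pattern is informative only where the known reporter is imported.
3. Stain your IHH cells for endogenous thiolase, because the defect is known from just one stock. Expect diffuse staining.
4. Co-transfect IHH cells with your fusion and PEX7. Puncta appearing after three days support PEX7-dependent import.

Choose the host for functional follow-up with equal care. IHH cells have poor phytanic acid α-oxidation and few plasmalogens despite normal β-oxidation. Either replacement suits α-oxidation. For ether lipids, choose fibroblasts, and accept HepG2 only after measuring it against them, as its plasmalogens can be very low.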